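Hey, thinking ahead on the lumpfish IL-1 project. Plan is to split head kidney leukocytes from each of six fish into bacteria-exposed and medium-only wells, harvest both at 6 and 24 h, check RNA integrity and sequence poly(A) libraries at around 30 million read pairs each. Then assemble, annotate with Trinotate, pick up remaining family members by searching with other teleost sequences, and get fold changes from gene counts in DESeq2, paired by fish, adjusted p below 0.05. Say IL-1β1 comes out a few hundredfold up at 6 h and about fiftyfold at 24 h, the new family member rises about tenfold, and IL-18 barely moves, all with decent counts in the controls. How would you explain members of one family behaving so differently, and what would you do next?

Family membership reflects shared ancestry and a protein fold, while each gene has its own regulation. IL-1β is made on demand: bacterial sensing activates NF-κB, transcription surges, and feedback and mRNA decay then bring it down. IL-18, at least in mammals, is largely expressed constitutively and controlled by cleavage of stored precursor, so a flat transcript is unsurprising and needn't mean inactive protein.

Could the sequencing have created that spread? Ratios get unstable when control counts approach zero, but yours are decent. Length and GC biases largely cancel when a gene is compared with itself, and you have paired fish, time-matched controls and DESeq2's correction for library composition. Any remaining distortion is far too small to produce flat, tenfold and several-hundredfold responses, so repeating the measurements by qPCR wouldn't change the conclusion.

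I'd read this as real divergence in regulation. IL-1β1 is a strong early inflammatory responder that is subsiding by 24 h, the new member is more moderately induced, and IL-18 is transcriptionally steady at these times. Next, I'd place the new member by phylogeny and synteny, compare promoters for NF-κB sites where genomic sequence is available, and pull the receptors and pathway regulators from your existing counts. Then move on to function, by testing whether the recombinant new protein induces inflammatory genes in leukocytes or dampens their response to IL-1β1.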